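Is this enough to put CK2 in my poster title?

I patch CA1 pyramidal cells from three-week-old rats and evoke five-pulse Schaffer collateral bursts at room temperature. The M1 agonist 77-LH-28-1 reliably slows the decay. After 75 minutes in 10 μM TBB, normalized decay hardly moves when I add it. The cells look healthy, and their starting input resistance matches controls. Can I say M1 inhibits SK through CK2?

Not yet. TBB itself lengthens EPSPs, even in apamin, without changing input resistance. Normalizing erases that head start, and your agonist may still be halving SK current.

Switch to gramicidin perforated patch with 1 μM TTX and 10 μM XE-991. Evoke tails with 100 ms steps from −50 to +10 mV, adding agonist and then 100 nM apamin. Your claim needs (I_agonist − I_apamin)/(I_baseline − I_apamin) to be closer to 1 with TBB than with vehicle. Labs disagree on this, so also check whether your raw starting time constants are longer in TBB.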